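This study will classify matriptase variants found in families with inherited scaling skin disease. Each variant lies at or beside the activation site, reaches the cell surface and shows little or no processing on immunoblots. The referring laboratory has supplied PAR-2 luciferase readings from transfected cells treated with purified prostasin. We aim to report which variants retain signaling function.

Primary data. Classification will use new HEK293 transfections in which full-length, catalytically active, membrane-anchored prostasin is coexpressed with matriptase, PAR-2 and a fixed amount of HAI-1. All negatives obtained with purified prostasin will be considered unresolved. That stimulus works for wildtype but can miss an uncleavable protein that signals almost normally under coexpression.

Outcome. Each variant will be paired with active prostasin, S238A prostasin and empty vector. We will divide its firefly/Renilla ratio by the corresponding no-matriptase ratio and compare the result with wildtype across independent transfections.

Acceptance. Both wildtype and zymogen-locked R614Q must respond. S805A matriptase, inactive prostasin and either protease alone must remain near background. A run in which wildtype responds but R614Q does not will be investigated and repeated.

Interpretation. Calls will be confirmed by release of alkaline phosphatase from tagged PAR-2. Because the difference between formats is established for only one mutant, we will report both formats for every variant. Retained signaling in overexpressing cells will not be taken to mean that a variant is clinically harmless.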